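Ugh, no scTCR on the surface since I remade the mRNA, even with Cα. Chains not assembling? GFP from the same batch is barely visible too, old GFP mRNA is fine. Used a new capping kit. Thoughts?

It's almost certainly the mRNA, with poor capping the top suspect. GFP needs no assembly, and the old GFP working clears your cells and electroporation, so leave the construct alone.

First check that the new kit suits your template. CleanCap AG needs an AG start after the T7 promoter, whereas ARCA uses the usual GG start, and a mismatch can give RNA that is poorly capped. If capping is enzymatic, use fresh SAM and denature clean RNA at 65°C for five minutes beforehand.

Next is a missing poly(A) tail, if your old kit included tailing and this one doesn't. After that come degradation or free nucleotides inflating the concentration. Run equal amounts of old and new GFP RNA on a denaturing gel. A shorter band suggests no tail, a smear means degradation, and a faint band means you need to repurify and requantify. A normal band points to the cap, which the gel can't show.

To confirm, recap an aliquot of new GFP with vaccinia capping enzyme plus 2′-O-methyltransferase, tail it if needed, and electroporate it beside the untreated and old RNA. If it recovers, treat the scTCR and Cα the same way. Otherwise go back to the old kit, and test GFP before remaking the rest.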